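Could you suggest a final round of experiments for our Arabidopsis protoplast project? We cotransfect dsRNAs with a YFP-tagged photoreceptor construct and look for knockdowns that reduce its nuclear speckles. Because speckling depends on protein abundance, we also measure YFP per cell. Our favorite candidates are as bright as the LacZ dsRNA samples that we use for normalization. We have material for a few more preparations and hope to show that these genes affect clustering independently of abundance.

Spend those preparations testing LacZ dsRNA first. An accidental match to one plant transcript could depress YFP, leaving your candidates equally depleted. Support for this concern is limited to fly cells, so measure it directly.

In each preparation, compare construct alone, construct plus LacZ dsRNA, and construct plus an unrelated control dsRNA. Close agreement supports your interpretation. Equal drops with both dsRNAs favor keeping a dose-matched baseline. If LacZ alone is dim, provisionally multiply candidate ratios by its fraction of the construct-only signal, then remeasure brightness and speckles against the validated alternative.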